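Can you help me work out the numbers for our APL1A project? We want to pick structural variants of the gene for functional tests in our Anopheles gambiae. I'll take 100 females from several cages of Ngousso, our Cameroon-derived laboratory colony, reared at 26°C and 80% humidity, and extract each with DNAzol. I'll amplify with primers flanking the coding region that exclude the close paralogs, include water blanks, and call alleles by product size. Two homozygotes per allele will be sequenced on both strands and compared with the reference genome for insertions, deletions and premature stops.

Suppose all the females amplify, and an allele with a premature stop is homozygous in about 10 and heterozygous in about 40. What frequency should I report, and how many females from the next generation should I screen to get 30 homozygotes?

We start with 100 females carrying 200 copies of this autosomal gene. Those copies might reflect colonization or the founding locality, but we are choosing variants for tests in this same colony, so any difference from wild mosquitoes leaves our numbers unchanged.

Next, the copies pass through PCR and become bands. Could a long allele drop out, making heterozygotes look homozygous? Substantial dropout would leave a heterozygote deficit. At a frequency of 0.30, we expect 9 homozygotes, 42 heterozygotes and 49 others, very close to our 10, 40 and 50, and every female amplified. Finally, bands become allele names. One size could conceal different sequences, but two sequenced homozygotes give us four copies supporting the link to the stop, and we can confirm it in the selected females.

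So we report (20 + 40)/200, or 30% in the Ngousso colony, with a rough 95% interval of 24 to 37%. Random mating gives 9% homozygotes next generation, so screening about 334 females yields 30 on average. That reaches the target only about half the time, so we should plan on roughly 440 for a 95% chance at that frequency, screening in batches until we have 30.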